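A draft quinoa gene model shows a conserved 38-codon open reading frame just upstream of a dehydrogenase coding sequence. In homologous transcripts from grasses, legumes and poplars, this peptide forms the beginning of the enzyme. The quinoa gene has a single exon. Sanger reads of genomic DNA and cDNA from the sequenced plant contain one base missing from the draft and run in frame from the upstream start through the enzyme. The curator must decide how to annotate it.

A real upstream ORF (uORF) ends at its own stop codon. Alternative splicing can remove that stop, so homologs of a genuine regulator may yield F fused and S separate transcripts. It follows that F above zero proves little, and F/(F + S) needs comparing with known regulators, which can reach about a quarter.

That reasoning requires a separate form to exist. Here, both DNA and cDNA read straight through, so the missing base created the apparent stop. The ordinary reading is right. Correct the draft and annotate the segment as the enzyme's N-terminus.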